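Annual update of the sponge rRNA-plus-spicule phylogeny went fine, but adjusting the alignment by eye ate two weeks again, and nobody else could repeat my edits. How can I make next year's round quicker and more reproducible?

Freeze this year's curated alignment as a reference and add new sequences to it by script. That preserves your edits as a fixed input that anyone can reuse.

- BLAST new sequences and check their orientation first, since sponge extracts often yield DNA from associated organisms.
- For each gene, run `mafft --add new.fasta --localpair --maxiterate 1000 reference.fasta > updated.fasta`. Use `--addfragments` instead of `--add` for short partial sequences, and avoid `--keeplength` unless you accept losing new insertions.
- Mask ambiguous regions by rule, for example with trimAl's `-automated1`, keeping the unmasked version as the next reference.
- Inspect the result for an hour or so, only to catch bad sequences, and put any essential correction in the script.
- Keep the spicule matrix in its own file, joined by voucher or taxon ID, and store data, commands, seeds and software versions in Git.

If your edits mostly follow stems and loops, Infernal is the better choice. Annotate the reference with a consensus structure, build a model with `cmbuild` and align each year with `cmalign`. If you add many distant lineages, realign from scratch with MAFFT Q-INS-i.

Try it now by adding this year's sequences to last year's alignment. If the well-supported clades match your hand-edited result, you can drop the manual step with confidence.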